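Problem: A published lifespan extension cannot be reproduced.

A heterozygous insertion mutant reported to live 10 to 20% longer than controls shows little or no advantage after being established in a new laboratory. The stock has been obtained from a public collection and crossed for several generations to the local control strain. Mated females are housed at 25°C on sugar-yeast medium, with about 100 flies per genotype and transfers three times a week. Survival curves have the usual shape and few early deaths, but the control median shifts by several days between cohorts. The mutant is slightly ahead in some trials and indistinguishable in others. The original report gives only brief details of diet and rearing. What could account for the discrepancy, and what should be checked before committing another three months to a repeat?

The best bet is that genetic background contributed to the published effect and outcrossing removed it. A smaller, real effect could also be hidden by cohort variation.

1. Background or hybrid vigour can make heterozygotes outlive inbred controls. Backcross through females for six to ten generations, then compare carrier and noncarrier siblings from the same bottles.

2. Noise is substantial when control medians shift by as much as the claimed benefit. Reanalyse existing trials with cohort as a block and vial as the replicate. If the confidence interval excludes 10%, more flies alone are unlikely to recover the result.

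3. Diet and rearing can alter the effect. Ask the authors for their recipe, yeast type, sex tested, mating regime and original stocks. Standardize larval density, parental age and a 48-hour mating period.

4. The stock may have changed. If it was followed by mini-white eye colour, an unannotated second insertion could have been kept instead of a paler intended allele. Confirm the insertion by junction PCR on individuals of each shade. If it is missing or mixed, rederive the line from the original stock, breeding and genotyping each shade separately. Measure the transcript, which may fall by less than half in true heterozygotes, and test both strains for Wolbachia. Reciprocal crosses help expose maternal effects.

Do the reanalysis and molecular checks first, as they take about a week. Then run one blinded experiment comparing the original and backcrossed mutants with their respective controls on both diets, using about 200 flies per group across two cohorts. An advantage confined to the original stock implicates background, while one confined to their food implicates diet. If neither appears, test an independent allele or report the failure to replicate.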